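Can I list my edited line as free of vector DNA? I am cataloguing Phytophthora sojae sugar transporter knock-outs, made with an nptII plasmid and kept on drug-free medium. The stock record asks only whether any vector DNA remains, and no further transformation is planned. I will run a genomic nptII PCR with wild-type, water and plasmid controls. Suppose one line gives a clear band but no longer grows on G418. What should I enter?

Read the PCR against its controls, and let that settle the entry. If wild-type DNA and water give no band, and your line gives a product of the same size as the plasmid control, the line contains vector DNA. Its failure to grow on G418 doesn't change that, because DNA can be present without providing resistance.

There is a case in which people read too much into this band, and that is when choosing a marker for a second transformation. In P. sojae P7063, a knock-out that has lost all resistance and detectable nptII transcript can be selected on G418 again with fresh nptII, although it is still PCR-positive. That decision rests on growth, RT-PCR and a no-plasmid control, since it depends on whether the old marker works.

Your record asks only whether the DNA is there, which is exactly what genomic PCR measures. A silent gene and a leftover fragment both count as vector DNA, so a transcript test would add nothing. With those controls in order, enter the line as retaining vector DNA.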